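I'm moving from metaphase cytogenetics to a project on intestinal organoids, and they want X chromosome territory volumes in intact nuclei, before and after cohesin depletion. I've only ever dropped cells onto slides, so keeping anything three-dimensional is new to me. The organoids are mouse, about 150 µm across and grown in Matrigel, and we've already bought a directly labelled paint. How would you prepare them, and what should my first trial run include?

I'd fix the organoids in formaldehyde and start with 20 to 30 µm cryosections, scoring only complete nuclei. Paint penetration and imaging are much easier than in whole organoids. The main change from metaphase work is to avoid hypotonic swelling, methanol/acetic acid and dehydration, which all distort volumes.

Release the organoids in cold Cell Recovery Solution for 30 minutes, using cut, BSA-coated tips because they stick to plastic. Fix in 4% formaldehyde for 30 minutes at room temperature, sink in 15% then 30% sucrose, and freeze in OCT. Collect sections on charged slides, dry just enough to attach, then keep them wet.

Permeabilise in 0.5% Triton for 20 minutes, heat in 10 mM citrate, pH 6, at 80 °C, and equilibrate in 50% formamide/2× SSC for at least four hours. Seal the paint under a coverslip and let it soak in for two hours at 37 °C. Denature together at 80 °C for five minutes and hybridise for two to three days at 37 °C, including mouse Cot-1 if the paint needs it. Wash in 2× SSC at 37 °C and 0.1× SSC at 60 °C, stain with DAPI and mount in non-hardening medium with a spacer.

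For the trial, use untreated organoids and compare 5, 10 and 20 minutes in citrate. Include a metaphase slide to check the paint, a no-probe section for autofluorescence and an unheated DAPI section to judge distortion. Take confocal stacks at about 80 nm pixels and 250 nm steps, and choose the mildest treatment giving complete territories. Before committing, check that a similar fraction of depleted nuclei show signal, since fixation that suits controls may not suit altered chromatin. If sections keep failing, dissociate the organoids and fix cells on polylysine coverslips, sacrificing tissue context.

Check the line's sex now, because females need Xist or H3K27me3 staining to distinguish the inactive X. For the real comparison, confirm depletion, process both conditions together across three cultures and use one segmentation rule. Normalise to nuclear volume and match DNA content, since cohesin loss disturbs the cell cycle.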